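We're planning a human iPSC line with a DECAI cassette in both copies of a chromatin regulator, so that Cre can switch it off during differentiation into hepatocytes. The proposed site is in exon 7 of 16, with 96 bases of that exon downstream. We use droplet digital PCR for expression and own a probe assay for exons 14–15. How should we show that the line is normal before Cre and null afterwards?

Most people would start by counting exon 14–15 copies, but precise counting cannot tell whether those molecules contain all of exon 7. The cassette's donor survives Cre and can splice onto exon 8, deleting your 96 bases. DECAI can do this after recombination. Before Cre, some artificial introns appear harmless in human cells while others mis-splice, and labs' results disagree, so test your own clones.

Add a probe assay across the natural 7–8 junction. Run both assays on parental, untreated and Cre-treated cells at matched stages. For each, divide target copies by reference copies, then express that ratio as a percentage of the parental ratio. A deficit at 7–8 relative to 14–15 points to skipping.

Sequence RT-PCR products from exon 6 to exons 8 and 9 as well. Finding the intended remnant does not rule out a shorter product alongside it.

Your present site risks a functional protein lacking just 32 residues. Move the cassette to where skipping would cause a frameshift and an early stop, and confirm protein loss before differentiating.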